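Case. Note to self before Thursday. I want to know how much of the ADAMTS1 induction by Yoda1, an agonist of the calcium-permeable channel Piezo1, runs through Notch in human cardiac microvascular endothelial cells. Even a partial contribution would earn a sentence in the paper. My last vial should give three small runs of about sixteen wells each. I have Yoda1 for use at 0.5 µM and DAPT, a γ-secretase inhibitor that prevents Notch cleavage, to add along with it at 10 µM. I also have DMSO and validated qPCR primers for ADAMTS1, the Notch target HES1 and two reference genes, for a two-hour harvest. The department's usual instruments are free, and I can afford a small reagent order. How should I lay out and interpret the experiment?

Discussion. The reported number will be the fraction of ADAMTS1 induction lost with DAPT. Reading it as Notch dependence requires that Yoda1 opens Piezo1 equally in both arms, that DAPT blocks cleavage in time, and that the relevant cleavage is of Notch.

Late or incomplete blockade is possible with simultaneous addition, but persistent HES1 induction would flag it. A shift in basal expression will show in wells given DAPT alone, and two reference genes make a normalization artefact unlikely. None of these needs anything extra.

Equal channel activation is less secure. DAPT is a lipophilic compound arriving at twenty times the concentration of a poorly soluble agonist used at a submaximal dose. Any interference with Yoda1 or the channel would lower both ADAMTS1 and HES1, imitating a partial Notch contribution complete with its positive control. This is a risk rather than an established action of DAPT, but qPCR cannot resolve it. Calcium entry, which precedes cleavage, can.

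Substrate identity also remains open, because γ-secretase is known to cleave many proteins besides Notch. An unrelated inhibitor of the Notch transcription complex, such as CB-103, would test this better than a second γ-secretase inhibitor.

The order should therefore be Fura-2 AM and CB-103. Each run gets twelve qPCR wells, with vehicle or Yoda1 crossed with no inhibitor, DAPT or CB-103, in duplicate at matched DMSO. Cells for the other four wells go into smaller plate-reader wells to compare Yoda1 calcium responses with and without each inhibitor, added exactly as for RNA. Within each run, the fraction lost is one minus the Yoda1 increment with inhibitor divided by the increment without it, using linear expression values. Three runs will give only a rough size and may miss a small effect.

If calcium entry is preserved, HES1 induction is blocked and both inhibitors consistently reduce ADAMTS1 induction, a Notch contribution can be claimed with reasonable confidence. If calcium entry also falls, the loss cannot be assigned to Notch, and the sentence stays out.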